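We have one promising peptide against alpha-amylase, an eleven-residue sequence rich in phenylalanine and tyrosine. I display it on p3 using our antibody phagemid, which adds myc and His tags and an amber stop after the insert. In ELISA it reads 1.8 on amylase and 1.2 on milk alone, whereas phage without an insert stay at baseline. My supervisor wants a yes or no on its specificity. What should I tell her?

Tell her that the answer needs one small cloning step. What you have measured is the peptide attached to a long run of tags, and that pairing can bind milk-blocked wells even if the peptide prefers amylase. Baseline signal without an insert clears only the vector on its own. Decoy proteins and extra blockers would leave the same ambiguity.

1. Rebuild by inverse PCR so that only three alanines separate your unchanged peptide from p3. Keep the signal peptide, drop the amber stop and detect with anti-phage antibody.
2. Prepare both versions and their two peptide-free controls, and equalize virion concentrations.
3. Titrate all four on amylase and on milk alone.

Give her a provisional yes if the milk signal falls away and amylase binding holds, then verify it with synthetic peptide on the support you intend to use. If both signals stay high, investigate affinity for plastic or milk proteins. If amylase binding is lost, try a longer spacer, as the site may be recessed. This remedy has had little testing, so do not promise a rescue before seeing the curves.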